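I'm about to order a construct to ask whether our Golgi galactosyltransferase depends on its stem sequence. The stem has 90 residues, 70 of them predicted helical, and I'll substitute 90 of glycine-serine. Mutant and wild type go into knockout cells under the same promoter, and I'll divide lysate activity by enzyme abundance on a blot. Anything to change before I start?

People will ask whether the mutant simply expresses less, but your normalization covers that.

What catches my eye is one variant being treated as though it differed in just one respect. Parts of proteins commonly serve several ends, so the damage may come from a role you never meant to touch. Cells with scarce, truncated DNMT1, a DNA-methylating enzyme, illustrate this. They're used to find demethylating drugs but respond to other drugs too, probably because the enzyme also recruits gene repressors badly.

Your substitution erases side chains, but it also loosens a helix and roughly doubles the tether's maximum reach. Any activity lost that way would inflate the apparent need for the sequence.

Keeping 90 residues doesn't keep the length. Too much linker can hurt, as can too little, and a roughly half-size version may work where the full-size one falters. The evidence is limited to one enzyme, so order a series of 4, 50 and 90. The middle figure comes from an unvalidated estimate of equal reach, (1.5 × 70 ÷ 3.5) + 20. Read the answer from your best linker, and if none rescues fully, try sizes around it before claiming a requirement.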